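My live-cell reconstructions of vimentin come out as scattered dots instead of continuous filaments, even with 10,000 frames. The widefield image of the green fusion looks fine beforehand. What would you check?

My best bet is undersampling, with too few different molecules localized to trace each filament. A good widefield image shows that the fusion incorporates, but not that it blinks well. Plot localizations per frame and inspect the raw movie, then check these in order.

1. If counts collapse early, you are bleaching the label and later frames add little. For Dronpa or Skylan-S, reduce the 488 power and gradually add weak 405. For UnaG, supply fresh bilirubin at 0.3 to 1 µM in well-buffered, serum-free medium with glucose, glucose oxidase and catalase, since oxygen cuts its blinks short and leaves many too dim to detect. Ordinary EGFP blinks poorly, so switch to one of these or mEos3.2.

2. If blinks are plentiful but few are fitted, your analysis is discarding them. Overlay the detections, check the camera calibration and relax the filters. Overlapping spots need less activation or multi-emitter fitting.

3. If counts hold up but the first and last thousand frames disagree, movement is scattering the points. Correct drift and reconstruct 10 to 20 second windows at about 10 ms per frame.

4. If blinking stays sparse, untagged vimentin may be diluting your label, so try moderately brighter cells.

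Also render with a 20 to 30 nm blur, since tiny pixels make even good data look dotted.

If it remains unclear, image a fixed dish. Continuous filaments there implicate movement, and live SIM would be a good fallback.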